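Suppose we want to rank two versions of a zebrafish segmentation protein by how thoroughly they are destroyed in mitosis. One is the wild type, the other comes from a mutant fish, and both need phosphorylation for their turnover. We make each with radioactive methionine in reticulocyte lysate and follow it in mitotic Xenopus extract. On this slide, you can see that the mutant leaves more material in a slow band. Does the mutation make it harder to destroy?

A quick yes could credit the mutation with a difference created during translation. Lysate kinases might phosphorylate the mutant more, sending it sooner into a hyperphosphorylated form that escapes degradation. We have evidence for such escape from just one factor, so test it. Split each translation. Give one half bead-bound alkaline phosphatase for 30 minutes at 37°C. Desalt both halves on spin columns, which removes the beads and spares the extract. Now follow all four samples in one extract, dividing total signal by starting signal. If treatment closes the gap, the lysate contributed to your ranking.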